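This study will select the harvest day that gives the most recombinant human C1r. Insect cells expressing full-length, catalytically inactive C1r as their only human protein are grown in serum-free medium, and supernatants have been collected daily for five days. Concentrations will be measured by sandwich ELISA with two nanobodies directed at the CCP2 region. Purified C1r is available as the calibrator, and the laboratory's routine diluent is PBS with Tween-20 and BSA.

The routine diluent will be used unchanged. In serum, such nanobodies can miss C1r, probably because the calcium-dependent C1 complex conceals their epitopes, and 5 mM EDTA is then added to dissociate it. These cultures contain neither serum nor any other source of C1q or C1s, so C1 cannot form. Supernatants and calibrator will therefore be serially diluted as usual, with medium from nonexpressing cells as the blank. Readings within the curve will be corrected for dilution, and the day with the highest concentration will be chosen.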